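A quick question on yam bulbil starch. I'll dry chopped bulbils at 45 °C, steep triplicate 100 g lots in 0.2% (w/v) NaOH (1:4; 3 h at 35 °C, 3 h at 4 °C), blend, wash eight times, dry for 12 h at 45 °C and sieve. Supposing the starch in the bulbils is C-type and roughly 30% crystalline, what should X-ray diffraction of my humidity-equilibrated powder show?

The pattern comes from packed amylopectin double helices, so I'm asking whether anything here would melt or rearrange them. The alkali is the obvious candidate, since NaOH can gelatinise starch without heating. But 0.2% is only 0.05 M, several times weaker than that usually takes, and your warm steep is just three hours at 35 °C. It should mainly loosen protein and mucilage, which the washes remove along with the alkali. Drying at 45 °C is also well below yam starch gelatinisation, at roughly 70 to 80 °C, and equilibrating the humidity restores the water the crystallites need to diffract properly. I can't see those steps changing the packing appreciably.

So you should see the native C-type pattern on a broad amorphous background. With copper Kα radiation, expect a strong peak near 17° 2θ, others near 15° and 23°, a weak one near 5.6° from the B-type component and perhaps a shoulder at 18°. Crystallinity should come out at roughly 30%, give or take a few points depending on how you fit the background.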